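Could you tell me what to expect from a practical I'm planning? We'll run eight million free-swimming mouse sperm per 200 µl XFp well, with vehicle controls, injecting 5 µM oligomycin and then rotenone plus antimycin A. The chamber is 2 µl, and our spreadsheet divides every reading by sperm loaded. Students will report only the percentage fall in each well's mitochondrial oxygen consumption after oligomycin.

People often worry about the solvent, but your vehicle controls will reveal any effect of that.

I did pause over the spreadsheet, because it assigns a signal from part of a sample to the whole, which understates activity per cell. Your load gives stable rates without attachment, with oxygen restored by mixing, but only about 80,000 sperm occupy the chamber. The per-sperm figures will thus be about a hundredfold low. Absolute rates would require a post-run count scaled to 2 µl.

For that error to mislead, however, it has to survive into the reported answer. Your students will divide one rate by another from the same well, and the identical factor cancels. Use the spreadsheet as it stands. Subtract the rate left after rotenone and antimycin A from both the basal and oligomycin readings, and expect a fall of about 70%.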